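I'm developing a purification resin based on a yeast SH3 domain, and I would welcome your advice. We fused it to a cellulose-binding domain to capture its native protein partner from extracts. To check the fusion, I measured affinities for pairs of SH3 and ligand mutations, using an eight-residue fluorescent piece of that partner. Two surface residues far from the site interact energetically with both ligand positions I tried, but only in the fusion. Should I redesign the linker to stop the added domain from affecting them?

A coupling energy belongs to the entire complex, including the peptide and its dye. Yours could disappear with a longer ligand of similar affinity, even though two positions agree, so postpone the redesign.

Order peptides with native flanks and identical substitutions. For both residues and a couple of uncoupled controls, measure wild-type, both single-mutant and double-mutant affinities in free and fused SH3. Compare the fused-minus-free coupling at each length. If it persists beyond propagated error, investigate the linker. If it disappears, it is specific to the short probe's complex and gives little reason to rebuild.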